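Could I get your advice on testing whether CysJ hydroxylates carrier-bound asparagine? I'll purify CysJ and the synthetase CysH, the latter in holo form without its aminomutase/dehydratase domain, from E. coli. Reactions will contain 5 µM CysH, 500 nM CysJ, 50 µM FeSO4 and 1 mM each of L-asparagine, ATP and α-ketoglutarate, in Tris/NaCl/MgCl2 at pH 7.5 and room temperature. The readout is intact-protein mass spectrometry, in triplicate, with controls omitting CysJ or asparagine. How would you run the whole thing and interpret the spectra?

The obvious reading is a pair of mass shifts. Holo-CysH loads asparagine onto its phosphopantetheine arm and gains 114 Da. If CysJ hydroxylates it, the protein gains another 16 Da, ending up 130 Da above holo.

What could undo that? I'd wonder whether removing a domain creates a reaction that wouldn't occur on full-length CysH. But you're asking whether CysJ can hydroxylate carrier-bound asparagine, and the carrier domain, arm and amino acid are all still there. The deletion is unlikely to give a separate enzyme new chemistry. It actually helps, since an aminomutase/dehydratase could consume the product or add confusing mass changes. Damage to loading would be visible as a missing +114 peak, so I'm comfortable with the construct.

I'd first confirm the holo mass, 340 Da above apo, and buffer-exchange both proteins out of imidazole and any chelator. Make the FeSO4 fresh. Preincubate CysH with asparagine and ATP for roughly 15 to 30 minutes, take a starting sample, then add α-ketoglutarate, iron and CysJ with the mixture open to air. Sample at around 5, 30 and 120 minutes, quench with formic acid to preserve the thioester, and run desalting LC-MS. Deconvolute all the triplicates with identical settings, at enough resolution to separate 16 Da.

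Without asparagine, expect holo-CysH. Without CysJ, expect +114. In the complete reaction, hydroxylation will appear as +130 growing at the expense of +114. Your controls also cover incidental protein oxidation, which would show up as +16 on unloaded CysH or +130 without CysJ. If +114 forms but stays unchanged, there is no detectable hydroxylation under these conditions. The mass alone won't give you the position or stereochemistry.

So the straightforward reading holds, and I'd go ahead with shortened CysH. A +130 species that needs both CysJ and asparagine is good evidence that CysJ produces carrier-bound hydroxyasparagine.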